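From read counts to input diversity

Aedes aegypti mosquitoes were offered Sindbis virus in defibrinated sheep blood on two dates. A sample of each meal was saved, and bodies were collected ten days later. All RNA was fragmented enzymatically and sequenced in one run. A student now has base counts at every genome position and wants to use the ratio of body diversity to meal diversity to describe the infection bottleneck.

Only the denominator comes from RNA extracted from blood, where guanine may oxidize without any shearing. Oxidized guanine can template adenine, so G reads as U. If a fraction d is misread at an invariant G site, diversity becomes 1 − (1 − d)² − d² ≈ 2d. Summed across sites, this exaggerates the bottleneck.

Since d varies by batch and raises only G>U, compare all twelve X>Y rates across meals and bodies, dividing Y counts by depth at consensus X sites. Excess rare G>U confined to meals calls for an unaffected baseline. Oxidation remains unproven, but the excess is directly checkable.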